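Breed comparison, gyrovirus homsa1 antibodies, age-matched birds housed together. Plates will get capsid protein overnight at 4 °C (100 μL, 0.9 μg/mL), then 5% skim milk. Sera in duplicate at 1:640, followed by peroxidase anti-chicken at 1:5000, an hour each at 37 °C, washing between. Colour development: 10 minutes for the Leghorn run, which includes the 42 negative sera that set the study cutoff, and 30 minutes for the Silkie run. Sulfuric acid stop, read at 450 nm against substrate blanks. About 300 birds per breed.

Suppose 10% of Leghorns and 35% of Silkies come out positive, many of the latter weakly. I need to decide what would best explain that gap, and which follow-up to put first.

The Silkie plates develop for 30 minutes, but their cutoff comes from negatives developed for only 10. Peroxidase keeps making colour until the acid goes in, so both specific and nonspecific signal could be up to roughly three times higher in the Silkie run. For illustration, a negative serum reading 0.10 at 10 minutes could approach 0.30 and pass a cutoff of 0.20. Substrate blanks will not correct this, because they miss the background from bound serum and conjugate.

Could ordinary well or coating variation matter as much? Such differences are typically around 10 to 20% and can go either way. Tripling development is a much larger effect, and it pushes every Silkie reading upwards. It would produce just this excess of weak positives.

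The best explanation for 35% versus 10% is therefore unequal development against a single cutoff. Matching age and housing makes unequal exposure less likely. A real breed difference remains possible, but these readings cannot establish one.

The first follow-up is to retest the stored sera with both breeds mixed on each plate, one development time, and shared negative and positive controls, setting the cutoff under those same conditions. Dividing the Silkie readings by three is no substitute, since colour may not accumulate linearly. I would expect many weak positives to turn negative and the gap to shrink. Only a gap that survives would justify investigating breed susceptibility.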